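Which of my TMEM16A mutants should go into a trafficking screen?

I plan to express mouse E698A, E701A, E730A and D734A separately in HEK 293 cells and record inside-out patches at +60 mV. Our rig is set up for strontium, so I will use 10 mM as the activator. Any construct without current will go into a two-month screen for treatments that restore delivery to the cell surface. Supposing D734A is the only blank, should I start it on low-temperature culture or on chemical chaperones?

Start it on neither. D734A is silent in 10 mM strontium under your conditions, but it reaches the membrane and opens robustly in millimolar cadmium. Its activation by strontium is impaired, so your selection rule would commit two months to delivering channels that are already there.

Cadmium is easy to overlook because wildtype is about a thousand times less sensitive to it than to calcium. However, single substitutions at your four positions shift its EC50 much less than they shift those of calcium and strontium. The reason is unsettled, but you can use the difference as follows.

1. Make up 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES at pH 7.2. Leave out EGTA and every other chelator, since they bind cadmium. Keep the full concentration, because 100 µM does little even to wildtype.
2. Excise an inside-out patch from a cell expressing the silent construct, hold it at +60 mV and record a baseline without activator.
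3. Apply the cadmium solution to the cytoplasmic face and measure the rise in current. This is the step that should govern your selection.
4. Wash the cadmium off and confirm that the current falls back.
5. Repeat the application on untransfected patches, which should not respond.

A reversible current confined to transfected cells shows that working channels are at the surface. Don't convert its size into a percentage of normal trafficking, because some mutants are still unsaturated at 10 mM. High calcium also opens D734A and is adequate for most single mutants, though it would miss D734R if you later extend the panel.

A construct that responds to neither calcium nor cadmium remains unclassified, and it would need a direct measurement of surface protein before entering your screen. Test every strontium blank with cadmium, and move those that open into your activation studies.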